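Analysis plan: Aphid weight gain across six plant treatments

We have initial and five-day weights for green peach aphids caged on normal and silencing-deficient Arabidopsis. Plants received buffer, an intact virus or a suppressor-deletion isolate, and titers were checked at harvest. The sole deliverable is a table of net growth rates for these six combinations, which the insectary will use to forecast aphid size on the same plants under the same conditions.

We will calculate each aphid's rate as (ln final weight − ln initial weight)/5 and fit host, inoculum and their interaction, with plant as a random effect. The table will give six means with confidence intervals.

Had the mutant been standing in for normal plants to explain a viral gene's role, weights would be insufficient, since that background can replace deterrence with toxicity while growth looks unchanged. Our forecast needs only net performance, and each combination represents itself. We will therefore proceed with weights, without feeding recordings or recovery tests.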